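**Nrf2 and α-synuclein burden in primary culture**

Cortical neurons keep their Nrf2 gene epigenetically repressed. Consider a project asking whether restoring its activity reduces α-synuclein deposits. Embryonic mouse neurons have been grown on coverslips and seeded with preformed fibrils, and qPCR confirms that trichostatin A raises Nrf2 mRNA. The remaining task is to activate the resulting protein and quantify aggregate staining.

The activator can decide the outcome. The customary tBHQ can induce Nrf2 targets yet leave α-synuclein unchanged, perhaps because it also imposes oxidative stress. Therefore, titrate candidates for 8 hours beforehand, measuring Srxn1 in astrocytes for Nrf2 activity and Jun in astrocyte-free neurons for stress. Among doses giving equal Srxn1 induction, select one that neither raises Jun nor kills neurons by 24–48 hours. This criterion favours CDDO-TFEA at 250 nM, although the window needs confirming locally. Given after trichostatin A, it should cut aggregate staining by about half.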